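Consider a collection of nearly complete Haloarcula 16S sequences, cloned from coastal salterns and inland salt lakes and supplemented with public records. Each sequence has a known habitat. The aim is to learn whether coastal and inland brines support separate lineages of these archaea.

Sort all sequences, public ones included, by gene copy type, and build trees within each type. The reasoning starts with the genome.

Suppose every cell carries copies A and B, which diverged before the strains did. Then A resembles another strain's A more than its own B. Cloning draws one copy at a time, so a mixed tree divides A from B first. If coastal libraries happen to favor A, that division mimics habitat. Bootstrapping supports it because the differences are real.

Only copies known to share a genome can expose this. Therefore, derive diagnostic positions from complete genomes, classify by them, withhold unclear sequences, and realign each type.

The remaining differences may resolve branches poorly. It follows that you should compare likelihood, parsimony, and Bayesian trees and accept only clades common to all, although shared bias remains possible.

In Endozoicomonas, minority types can make up about a third of sequences, and roughly two-thirds of splits can remain disputed. Haloarcula may differ, so count your own types and conflicting splits.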